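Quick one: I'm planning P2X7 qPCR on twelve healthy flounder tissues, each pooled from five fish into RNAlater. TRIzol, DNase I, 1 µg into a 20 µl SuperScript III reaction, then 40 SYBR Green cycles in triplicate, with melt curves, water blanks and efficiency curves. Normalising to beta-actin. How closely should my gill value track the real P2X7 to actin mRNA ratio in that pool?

I'll start with the two messages in the gill. Thin filaments take up RNAlater quickly, and any RNA lost during homogenisation, phase separation or precipitation should include both in similar proportions. Fish that contribute more RNA will count for more, but that is part of the pool's real ratio.

Next I wonder about genomic DNA, which could give the same product and melt peak as cDNA while leaving the water blanks clean. TRIzol leaves most of it outside the aqueous phase, and DNase I removes most of the remainder. To inflate P2X7 by even a tenth, the residue would have to amplify within about three and a half cycles of the cDNA. Gill is rich in epithelial and immune cells and should express P2X7 appreciably, so I think that is unlikely. A no-RT well would confirm it cheaply, though it matters more for tissues near the detection limit.

Then the RNA becomes cDNA. One microgram in 20 µl is comfortably within SuperScript III's range, but some of each message goes uncopied, depending on its structure and the priming. Efficiency curves made from DNA cannot see that difference. In the PCR, the curves do account for amplification efficiency, although amplicon length can slightly shift the fluorescence per copy. Together these effects could plausibly bias the ratio by tens of percent to about twofold, but a tenfold error would need an unusually poor assay. Variation in actin between tissues doesn't affect this question, since actin is part of the ratio being measured.

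I'd expect your efficiency-corrected gill value to track the real P2X7 to actin ratio well, within about twofold as a rough estimate. Most of that bias should be shared across tissues, so comparisons of their ratios should be tighter still.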